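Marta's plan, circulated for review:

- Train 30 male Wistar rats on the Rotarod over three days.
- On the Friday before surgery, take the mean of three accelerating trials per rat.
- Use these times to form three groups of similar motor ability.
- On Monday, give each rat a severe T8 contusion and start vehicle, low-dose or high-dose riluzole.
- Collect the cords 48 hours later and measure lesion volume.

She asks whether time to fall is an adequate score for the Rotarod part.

Yes, time to fall is adequate for this plan.

The combination of strain, injury and apparatus does bring a known problem to mind. Some male Wistar rats that have mastered the rod no longer grasp it after a severe thoracic contusion. They may be unwilling, or they may have too little trunk and hindlimb support. Giving them 0 s makes them indistinguishable from rats that try and fall immediately. A study of recovery on the rod therefore needs attempts recorded separately, with results shown both with and without the non-attempt zeros.

Marta's last Rotarod trial is on Friday, however, and the injury is on Monday. Every time she records will come from an intact rat, and her only outcome after injury comes from tissue. Whatever stops injured rats from grasping cannot affect either measurement.

I would carry out the plan as follows.

1. Give all rats the same training, so that differences in practice do not pass for differences in ability.
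2. Run Friday's trials with the same acceleration, cutoff and rest interval, so that the times are comparable.
3. Average each rat's three latencies to reduce the influence of a single slip.
4. Rank the rats and divide them into ten consecutive sets of three. Randomly assign one member of each set to each treatment, which balances ability without letting anyone choose the groups.
5. Code the treatments and tissue, so that the surgeon and the person tracing lesions are blind to dose.
6. Report baseline latency by group, and compare lesion volumes with the rat as the unit of analysis.

There is no need to add retries or a second latency analysis. I approve the plan with ordinary scoring.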